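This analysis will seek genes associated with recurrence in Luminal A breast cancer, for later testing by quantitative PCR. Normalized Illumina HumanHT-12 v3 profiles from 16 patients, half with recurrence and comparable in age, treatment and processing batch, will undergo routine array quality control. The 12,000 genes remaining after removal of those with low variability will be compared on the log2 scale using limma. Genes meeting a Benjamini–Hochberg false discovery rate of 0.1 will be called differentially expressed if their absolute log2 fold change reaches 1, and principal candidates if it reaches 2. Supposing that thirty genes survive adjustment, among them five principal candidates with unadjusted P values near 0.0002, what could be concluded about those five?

A fourfold change sounds strong, but I wonder whether these five depend on the 0.1 cutoff, and I can work that out. With thirty discoveries among 12,000 genes, the Benjamini–Hochberg boundary is 30 × 0.1 / 12,000, or 0.00025. P values near 0.0002 sit just inside it.

Could they also pass at 0.05? A P value of 0.0002 would need a list of at least 48 discoveries, and only thirty survive even the looser threshold. At best, their adjusted values are about 0.0002 × 12,000 / 30, or 0.08. So the dependence on the cutoff is real.

Does their fold change rescue them? I don't think so, because limma has already weighed that change against its variability. With eight patients per group, a log2 difference of 2 at this P value implies a within-group standard deviation of roughly 0.8 to 0.9. Picking the largest estimates from a small, noisy screen also tends to exaggerate them. Nor can I assume that the 10% false discovery rate for the whole list applies to this subset.

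I would conclude that the five meet the planned criteria as exploratory candidates, with adjusted P values of about 0.08 to 0.10, and that none would be significant at a false discovery rate of 0.05. Using 0.1 is defensible for screening, but "principal" describes only their estimated effect size. I would report the adjusted values and take them to quantitative PCR in independent patients, expecting smaller effects and possibly some failures.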